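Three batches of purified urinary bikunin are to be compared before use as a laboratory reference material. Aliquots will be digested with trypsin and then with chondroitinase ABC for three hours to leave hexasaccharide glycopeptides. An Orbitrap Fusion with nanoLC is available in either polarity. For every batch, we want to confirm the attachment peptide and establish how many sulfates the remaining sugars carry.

Most analysts would choose negative mode to protect the sulfates, but it generally fragments peptides poorly. We will run each batch once in positive mode, where extensive sulfate loss occurs in HCD and source loss is limited.

HCD will identify the peptide. Matching precursors to peptide + 993.2809 + 79.9568s Da within 10 ppm will give the count s, less any phosphate. Counts will remain minimums until we check source loss, starting with whether forms one sulfate lighter are minor or elute separately. We will then compare the batches' precursor-derived counts under identical source settings.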